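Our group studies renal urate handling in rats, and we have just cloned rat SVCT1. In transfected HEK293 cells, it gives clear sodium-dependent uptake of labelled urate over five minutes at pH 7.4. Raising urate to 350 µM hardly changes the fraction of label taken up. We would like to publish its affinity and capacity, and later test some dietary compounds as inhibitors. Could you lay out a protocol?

You probably need millimolar urate, which is difficult to dissolve in neutral buffer. Plan on pH 10 for the saturation curve.

Don't reject that pH by calculation. About half the urate becomes dianion there, and an added allowance for stress would suggest losing most of your signal. Yet human and mouse SVCT1 carry urate about as well at pH 10 as at pH 7.4 during a five-minute exposure, even though acid slows SVCT1. Full activity is therefore a sensible starting expectation. The evidence is slim and does not cover rat, so verify it.

1. Prepare sodium-matched Krebs–Ringer buffers at pH 7.4 and pH 10. Use 20 mM CAPS for the latter, and keep your usual buffering agent for the former, where CAPS barely works.
2. Run time courses in both and choose a linear interval, probably five minutes.
3. Measure uptake of 10 µM labelled urate in expressing and mock cells at each pH, and check cell integrity.
4. Divide cellular counts per milligram of protein per minute by counts per microlitre of medium to obtain clearance. Subtract the corresponding mock value.
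5. Estimate the alkaline-to-neutral clearance ratio with a confidence interval. If it departs substantially from one, or the cells are damaged, stay at pH 7.4 and report clearance over the soluble range.
6. Otherwise, run a series from 10 µM to 1.5 mM entirely at pH 10.
7. Multiply net clearance by concentration and fit v = Vmax × S/(Km + S). Treat a Km near your top concentration as poorly constrained.

Publish these as pH 10 constants, since Km and Vmax could shift together without changing tracer uptake. To cross-check, measure urate inhibition of tracer ascorbate uptake at pH 7.4. Simple competition predicts a remaining fraction of about 1/(1 + [urate]/Km), and stronger inhibition warns against applying your Km physiologically. Test the dietary compounds at pH 7.4 too.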